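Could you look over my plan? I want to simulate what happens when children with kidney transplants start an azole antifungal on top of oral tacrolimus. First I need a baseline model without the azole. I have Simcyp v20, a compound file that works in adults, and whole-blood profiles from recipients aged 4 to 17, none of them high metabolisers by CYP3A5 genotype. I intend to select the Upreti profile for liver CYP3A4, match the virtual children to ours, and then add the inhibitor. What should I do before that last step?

Your tacrolimus is swallowed, and you mention a maturation curve only for the liver. In v20, Upreti comes with no intestinal ontogeny, so every virtual child gets the adult level of gut CYP3A4. That pairing overpredicts oral tacrolimus exposure (AUC) about twofold in children with kidney transplants, most in the youngest. When the gut wall metabolises most of a dose, exposure varies almost inversely with gut enzyme activity. An oral azole inhibits that same enzyme, so the setting carries into your interaction prediction.

Build the baseline this way.

1. Select Upreti for the liver and save a copy with the flat gut.
2. In your working model, copy the liver CYP3A4 ontogeny parameters into the intestinal ones. This is the step that matters most. It lifts gut enzyme above the adult level in early childhood and removes most of the AUC bias and its trend with age.
3. Run both versions without the azole, keeping doses, demographics and the liver curve identical.
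4. Divide predicted by observed AUC, peak and trough for each version, and plot the ratios against age. Results differ between labs, so you need this check on your own children.
5. Expect a partial fix. With Upreti in both organs, peaks average roughly 40% too high and troughs roughly a fifth too low. Keep that in mind if clinicians will read your output as troughs.
6. If you also try Salem for the liver, set the same gut curve by hand. Salem brings a maturing intestinal curve by default, so simply switching profiles changes two organs.

A better baseline fit does not show that young children have more gut enzyme. The extra enzyme may be compensating for another error, such as in hepatic clearance, so say that when you report the size of the interaction.

Start from Upreti in both organs, complete the baseline comparison, and carry the gut curve it supports into the runs with and without the antifungal.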